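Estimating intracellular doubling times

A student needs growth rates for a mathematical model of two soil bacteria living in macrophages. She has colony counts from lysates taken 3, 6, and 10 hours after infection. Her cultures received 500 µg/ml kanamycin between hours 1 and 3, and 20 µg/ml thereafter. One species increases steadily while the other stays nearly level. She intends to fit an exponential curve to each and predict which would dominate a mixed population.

Kanamycin was present throughout the interval to be fitted. Because pinocytosis carries it into macrophages, each slope may combine growth, host killing, and drug action. Even a concentration with little effect in medium can depress intracellular counts over seven hours. The more susceptible species suffers most, so the model could predict a winner between two species that actually multiply equally well.

No established correction factor can rescue these slopes. The student should repeat the infection, follow the two-hour kill with three washes, and incubate in medium free of all antibiotics. Supernatants must be plated after washing and before each harvest. Their colony-forming units (CFU) per well should remain a small fraction of those in the lysate. Otherwise, she needs better killing and washing, periodic medium changes, or a shorter interval.

If the new counts rise exponentially, the net hourly rate is r = ln(CFU at hour 10 / CFU at hour 3) / 7, and the doubling time is ln(2) / r. These values belong in the model. The size of the drug effect is uncertain, particularly for bacteria confined to phagosomes, but parallel wells containing 20 µg/ml will reveal it.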